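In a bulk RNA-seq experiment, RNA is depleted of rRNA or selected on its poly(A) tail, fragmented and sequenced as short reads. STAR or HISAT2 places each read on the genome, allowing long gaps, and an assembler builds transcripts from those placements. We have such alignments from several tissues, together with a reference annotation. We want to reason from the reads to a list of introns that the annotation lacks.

First screen every sample with EASTR, which tests whether a junction's two flanks resemble each other and occur repeatedly in the genome. Remove flagged alignments, then assemble.

The reason lies in scoring. Aligners introduce a gap whenever it costs less than the mismatches it avoids. Editing, polymorphism or error can make part of an unspliced repeat read fit a neighboring copy better, creating an intron. Motif, overhang and recurrence checks can all pass, because the genome supplies the same copies every time. Depletion retains more repeat RNA, so expect severalfold more artifacts.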